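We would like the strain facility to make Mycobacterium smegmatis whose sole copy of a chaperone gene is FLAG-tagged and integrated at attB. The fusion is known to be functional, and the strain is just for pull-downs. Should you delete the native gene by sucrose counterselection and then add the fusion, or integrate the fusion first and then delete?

Tag interference would be most people's concern, but your fusion is known to work. Both routes depend on recovering a recombinant, and a demanding readout can hide real positives, much as a fly recombination reporter can stay dark, possibly through silencing by its surroundings. Here, a viable null might never emerge from counterselection, so deletion only in the presence of a second copy could falsely suggest essentiality.

That may well happen with your chaperone, but you only want material for pull-downs. The finished strain is identical whether or not a null could grow.

We will take the second route, which should work in either case. We will integrate the fusion, delete the native gene, confirm both loci and send you the strain.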